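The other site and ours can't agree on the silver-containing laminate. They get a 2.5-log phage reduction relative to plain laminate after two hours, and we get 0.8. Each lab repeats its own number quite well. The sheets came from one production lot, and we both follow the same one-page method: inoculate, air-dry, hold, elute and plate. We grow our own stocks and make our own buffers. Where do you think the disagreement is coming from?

Most likely it's the liquid your phage is applied in, though two other differences could contribute.

1. Chloride, protein and thiols in stocks or buffers bind silver and weaken it. Agree on one purification method and a low-chloride diluent.
2. Silver works mainly while moist, so slower drying increases killing. Match drop volume, airflow, humidity and when the clock starts. Match PFU per wetted area on both laminates too, since denser deposits may survive longer.
3. Unneutralized silver keeps working after elution, which could inflate their result. Spike phage into eluate from uninoculated silver laminate to check, and share a validated neutralizer, such as Dey-Engley broth.

Swap ready-to-use inocula and run both at each site, with plain controls. If the result follows the inoculum, it's the stock, its titer or the diluent. If it stays with the site, compare drying times and wetted areas, and swap eluents.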